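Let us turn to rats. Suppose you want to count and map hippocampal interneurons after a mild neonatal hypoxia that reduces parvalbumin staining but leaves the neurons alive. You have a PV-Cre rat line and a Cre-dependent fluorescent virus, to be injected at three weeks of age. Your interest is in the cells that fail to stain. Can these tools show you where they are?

It is tempting to say no, but you would be answering from the wrong protein. The virus responds to Cre. In mouse pups exposed to valproate before birth, extra prefrontal neurons have no detectable parvalbumin and nevertheless contain Cre, which puts them within reach.

Would that carry over to rat hippocampus? It might. And if the explanation is that Cre protein lingers after transcription stops, the answer could change with age. So we look at three weeks, when we mean to inject.

Take roughly three hypoxic rats and three controls. Stain for Cre and parvalbumin proteins together, then for Cre protein and parvalbumin RNA on neighboring sections. Ask whether the Cre count stays level while more of those cells lack the marker.

If both counts sink, try injecting younger animals or marking the lineage permanently. If Cre stays level, run a pilot, with Cre-negative rats to reveal leak. When that works, inject the cohort, map every fluorescent cell, and assign to hypoxia only the marker-negative cells beyond the control level.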